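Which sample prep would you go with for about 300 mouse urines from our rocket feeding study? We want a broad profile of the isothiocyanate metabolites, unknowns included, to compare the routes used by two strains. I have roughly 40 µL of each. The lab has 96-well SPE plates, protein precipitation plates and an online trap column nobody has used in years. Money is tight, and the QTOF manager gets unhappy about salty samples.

I'd dilute and shoot. It's cheapest, and SPE or trapping can lose polar unknowns.

1. Mix 10 µL of urine with 40 µL of cold methanol containing 0.1% formic acid and internal standard, since mouse urine is protein rich.
2. Spin, then dilute the supernatant fivefold with 0.1% aqueous formic acid.
3. Inject 2 µL onto an aqueous-compatible C18 column, diverting the salt front to waste.
4. Randomise the strains, inject a pooled QC every ten samples, and normalise to creatinine.

Keep everything cold and acidic, because isothiocyanate thiol conjugates dissociate as pH rises.

Try pooled urine first, and show the QTOF manager the 25-fold dilution and divert timing. Use your precipitation plates if filtering is easier than spinning, and save SPE for concentrating weak unknowns for MS/MS.

Before attributing a cyclic mercaptopyruvate conjugate to transamination, check fresh urine for its 4-amino analogue, 0.984 Da lighter, which can convert to it during cleanup. Whether mice make this analogue is uncertain.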